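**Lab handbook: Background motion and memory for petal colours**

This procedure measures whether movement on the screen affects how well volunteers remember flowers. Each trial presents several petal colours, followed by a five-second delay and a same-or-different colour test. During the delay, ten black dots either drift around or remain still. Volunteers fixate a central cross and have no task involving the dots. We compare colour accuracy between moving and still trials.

1. Check whether the delay contains a second task. Tracking performed inside a memory delay can take priority and hide its own cost, so tests of mutual interference need shared onsets and probes. These dots require nothing of volunteers, so the ordinary sequence is appropriate.
2. Present colours, delay and test in that order, which keeps encoding identical across conditions.
3. Mix moving and still trials randomly, so that practice and fatigue affect both equally.
4. Compare each volunteer's two accuracies directly, because their difference estimates the effect of background motion.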